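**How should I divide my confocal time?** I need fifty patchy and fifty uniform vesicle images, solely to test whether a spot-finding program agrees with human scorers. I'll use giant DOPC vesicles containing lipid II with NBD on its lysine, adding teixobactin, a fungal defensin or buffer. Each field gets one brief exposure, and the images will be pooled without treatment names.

**Best answer:** Bleaching is the usual worry, but one brief exposure per field gives it little opportunity.

More interesting is that your label sits on a possible binding surface, where extra bulk can keep a partner from working. A large tag on the adenosine A2A receptor's inner tail weakens signalling, for instance, probably by hindering its G protein. Likewise, lysine-labelled lipid II can stay evenly spread with a stem-binding defensin that would cluster the native lipid.

That misleads you only if you draw conclusions about the ligand. You are comparing software with people on identical pictures, and a uniform vesicle is a valid test image whatever made it uniform.

Keep your probe, at about 0.4 mol%. Split most of the session between teixobactin for patches and buffer for uniform rims, score any defensin images by appearance, and stop when both sets are full.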